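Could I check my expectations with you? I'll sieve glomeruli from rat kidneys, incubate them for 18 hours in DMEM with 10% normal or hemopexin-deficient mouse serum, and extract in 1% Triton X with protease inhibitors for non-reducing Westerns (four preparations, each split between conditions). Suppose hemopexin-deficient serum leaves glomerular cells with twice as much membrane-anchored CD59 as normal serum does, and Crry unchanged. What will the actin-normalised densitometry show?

Your blot will report the CD59 that survives isolation and enters the extract, so I would consider losses at both steps. Sieving damages some cells, but it is mechanical and does not cleave GPI anchors. It also happens before you split each preparation, so both conditions start with the same loss and have 18 hours to recover. It could weaken the signal, but it should not create or erase a difference that develops afterwards.

Extraction deserves more attention. GPI-anchored CD59 partly resists cold Triton, so some may be discarded in a clearing spin, whereas transmembrane Crry should dissolve more readily. However, losing the same fraction from both samples leaves their ratio intact. To hide a doubling, recovery would have to halve specifically in the hemopexin-deficient condition, and nothing here points to such a large shift. Blotting an SDS-solubilised pellet once would check this, and adding roughly 60 mM octyl glucoside should help if the band is faint.

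You should see roughly twice the CD59-to-actin ratio with hemopexin-deficient serum, and a Crry ratio close to one between conditions. Expect CD59 at about 18–22 kDa, with non-reducing conditions preserving its disulphide-dependent epitopes. Any unchanged intracellular pool would pull the increase somewhat below twofold, since the lysate includes more than surface protein, but the increase should remain evident when the glomeruli are washed free of serum and the bands are within the linear range.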